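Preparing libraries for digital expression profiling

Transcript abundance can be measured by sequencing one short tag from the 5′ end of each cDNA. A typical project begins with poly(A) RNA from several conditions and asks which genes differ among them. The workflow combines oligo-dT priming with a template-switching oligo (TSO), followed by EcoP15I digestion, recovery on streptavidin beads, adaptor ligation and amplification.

Have the oligo-dT primer synthesized with 5′ biotin-TEG, exactly as for the TSO. Left unmodified, it can generate spurious inserts containing its sequence, which capture does not reliably remove. Adding biotin at the unwanted end of the cDNA seems to defeat the purification, but the final PCR provides a second selection: poly(A)-end pieces have no TSO handle and should remain essentially unamplified. Do not rely on this where the oligos share a handle or nothing but capture selects 5′ ends.

Start with at least 100 ng of poly(A) RNA and about 1.2 µM of each oligo. Following reverse transcription and RNA hydrolysis, make the cDNA double-stranded in about three cycles with two biotin-TEG primers. Cut, bind and ligate, then amplify for about twelve cycles between the handle and adaptor. Gel-purify products with an insert near 25 bases, and sequence from the adaptor side.

The case for modifying the primer rests on sparse, qualitative evidence. Check your own preparation by calculating what percentage of pilot reads contain the primer, forward or reversed and complemented, before software removes anything.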